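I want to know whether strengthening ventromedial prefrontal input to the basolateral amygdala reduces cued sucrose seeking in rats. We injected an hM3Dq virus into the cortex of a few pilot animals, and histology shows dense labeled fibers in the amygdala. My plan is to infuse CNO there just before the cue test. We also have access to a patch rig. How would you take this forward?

Measure whether CNO raises or lowers transmission at this synapse before you commit a behavioral cohort. Although hM3Dq excites cell bodies, it can suppress output when activated on terminals. In slices of your pathway, provisionally expect evoked currents to fall to about two-thirds of baseline. Your infusion could therefore weaken the input you mean to strengthen. The evidence is limited, labs report mixed results, and the effect may differ in living animals, so check your own preparation.

1. Co-express channelrhodopsin and hM3Dq in the cortex, and prepare channelrhodopsin-only controls. Allow about six weeks.
2. Cut amygdala slices that exclude the prefrontal cell bodies. Record submaximal excitatory postsynaptic currents of about 100 pA at −70 mV in picrotoxin, giving paired light pulses 50 ms apart every 30 seconds. Staining for c-Fos is no substitute, because it does not measure release.
3. Collect five stable baseline minutes, apply 10 μM CNO, and average the final five minutes. Compute percentage change as 100 × (CNO − baseline)/baseline. Use a two-sided test, since either direction is possible.
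4. Divide the second amplitude by the first to get the paired-pulse ratio. A smaller first current with a higher ratio suggests reduced release. Confirm that CNO changes neither measure in controls.
5. Compare drug-free ratios between the groups, in case receptor expression itself alters release.
6. Run the sucrose task as an activation experiment only if transmission increases. Otherwise, consider optogenetic terminal stimulation or activating the cell bodies of retrogradely targeted neurons. Each needs its own validation and may recruit collaterals.
7. For behavior, test receptor-expressing and control rats with both CNO and vehicle. Measure locomotion too, because terminal manipulations can change movement, which could look like a change in sucrose seeking.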